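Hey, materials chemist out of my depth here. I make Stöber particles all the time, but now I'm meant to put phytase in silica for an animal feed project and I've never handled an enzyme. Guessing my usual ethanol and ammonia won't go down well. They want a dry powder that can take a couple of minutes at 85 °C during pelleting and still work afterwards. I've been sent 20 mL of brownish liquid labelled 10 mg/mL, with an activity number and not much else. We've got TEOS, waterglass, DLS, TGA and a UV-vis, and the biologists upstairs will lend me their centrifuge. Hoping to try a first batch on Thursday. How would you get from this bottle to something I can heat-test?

I'd use waterglass to trap it in a gel, then dry and grind that. You're right that Stöber conditions would probably kill it. Phytases generally like pH 4 to 6, and gelling the whole liquid avoids relying on the enzyme sticking to silica.

Keep the bottle in the fridge and ask the supplier what else is in it, as glycerol or sorbitol can leave the powder sticky. Before Thursday, get the assay working. Incubate diluted enzyme with about 5 mM sodium phytate in acetate buffer, pH 5.5, for 30 minutes at 37 °C, stop with acidic molybdovanadate, and read at 415 nm against phosphate standards. Expect to dilute thousands of times, include a blank with the stop reagent added first, and avoid phosphate buffers.

Practise the gel without enzyme. Dilute waterglass to about 6% silica and add it to rapidly stirred 1 M HCl, stopping near pH 2 to 3. Bring 8 mL of this sol to pH 5 with sodium acetate and time the setting, going nearer pH 6 if it's too slow. For the real batch, gently mix in 2 mL of enzyme just after adjusting the pH. Age it overnight in the fridge, crush, rinse with acetate buffer and spin, keeping the liquid to assay for losses. Dry it thinly spread at room temperature for a day or two, then grind lightly.

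Pelleting uses steam, and dry heat would flatter your result. Mix the powder into feed at about 16% moisture, seal it in thin foil pouches, and hold at 85 °C for two minutes, timed from a thermocouple in a dummy pouch. Cool on ice. Compare heated and unheated portions, alongside free enzyme on feed and a feed-only blank. Assay both the suspension and its supernatant, since active enzyme may stay trapped.

If it washes out, skip the rinse or use more silica. If protection is poor, try adding trehalose before drying, or a fat coating to keep steam out.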